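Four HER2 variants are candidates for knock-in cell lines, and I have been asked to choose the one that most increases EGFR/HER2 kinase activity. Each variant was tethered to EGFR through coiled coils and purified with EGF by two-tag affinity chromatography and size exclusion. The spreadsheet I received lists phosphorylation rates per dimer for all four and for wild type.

These differences could reflect varying amounts of leftover EGFR homodimer, which this purification does not reliably remove. Before choosing, I need each batch's EGFR:HER2 molar ratio, R, from quantitative mass spectrometry, plus a matched homodimer rate. Assuming just two independently acting dimers, I will calculate the heterodimer fraction f = 2/(R + 1) and rank by [k_obs − (1 − f) × k_homo]/f.

I will then retest the leader against wild type with EGFR's dimerization arm replaced by a linker, which selectively disrupts homodimers. That construct is unproven for kinetics, so I will measure R again.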